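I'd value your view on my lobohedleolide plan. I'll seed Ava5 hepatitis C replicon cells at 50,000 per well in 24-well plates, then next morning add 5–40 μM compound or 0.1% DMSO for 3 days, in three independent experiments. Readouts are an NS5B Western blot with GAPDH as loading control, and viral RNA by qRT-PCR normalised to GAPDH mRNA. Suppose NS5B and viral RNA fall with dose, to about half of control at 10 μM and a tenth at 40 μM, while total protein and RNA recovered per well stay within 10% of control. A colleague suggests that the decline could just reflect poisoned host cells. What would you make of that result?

I'd read that as real, dose-dependent suppression of the HCV replicon, with a half-maximal effect around 10 μM. General poisoning doesn't fit your numbers.

I did wonder about it, because three days is long enough for a toxic compound to do damage, and replicon levels depend on healthy, growing cells. But what would we see if that were the explanation? These cells should double roughly two or three times during treatment, so killing them or stalling their growth would leave much less material in the wells. Even one lost doubling would roughly halve the yield. A broad shutdown of transcription or translation would pull it down too. Yet you recover at least 90% of the control protein and RNA, even at 40 μM, where the viral signals have dropped by 90%.

Then there's the normalisation. Simply having fewer cells would lower GAPDH along with the viral signals, leaving the ratios about the same. You have a tenfold fall relative to a host gene, in both RNA and protein, from wells with essentially normal amounts of cellular material. A loss of 10% or less can't account for that.

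So I'd go ahead as planned, fit the dose response across your three experiments, and show the per-well yields alongside it. You could fairly report that lobohedleolide inhibits HCV replication in Ava5 cells at concentrations that cause no appreciable loss of cell mass.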